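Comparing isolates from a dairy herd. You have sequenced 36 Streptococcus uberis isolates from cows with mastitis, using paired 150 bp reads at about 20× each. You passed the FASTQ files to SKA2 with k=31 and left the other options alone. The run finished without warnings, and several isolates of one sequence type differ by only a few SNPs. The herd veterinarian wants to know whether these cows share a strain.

Check the count threshold before answering. By default, SKA2 discards k-mers seen fewer than five times. This removes sequencing errors, but at 20× it can also remove more than half the true SNPs from a multi-isolate alignment, creating falsely tight clusters.

The cause is that usable coverage is well below read depth. For read length L, k-mer coverage cannot exceed depth × (L−k+1)/L, which is 16 here. The strict quality filter then rejects every k-mer containing a base below Q20. Each site must also survive in both isolates being compared, or in most isolates for a filtered alignment.

To fix this, choose the threshold from your own counts.

1. Run `ska cov` on the reads at k=31, making sure to include the shallowest isolates. It fits w·Poisson(1) + (1−w)·Poisson(c), where w is the error fraction and c is true k-mer coverage.
2. Inspect the fitted histogram. The suggested cutoff is the first count where true k-mers outweigh errors. The trough between the peaks is a more sensitive choice for shallow data.
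3. Repeat `ska build` from the FASTQ files with that `--min-count`, probably about 3.
4. Compare each split k-mer total from `ska nk` with genome size. Too few suggests dropout, and too many suggests errors or contamination.
5. Recompute distances, read the missing sites for each pair, and see whether the clusters hold at neighbouring thresholds. If they keep changing, sequence deeper or check by assembly or mapping.

Do not multiply the old distances by a correction factor. The expected losses rest on simulation, and your pairs may behave differently, as comparing the two builds will show. Report depth and threshold, and allow for roughly a tenth of SNPs still being missed, plus an occasional false one. No threshold recovers variants lost to repeats or lying within 15 bases of another.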